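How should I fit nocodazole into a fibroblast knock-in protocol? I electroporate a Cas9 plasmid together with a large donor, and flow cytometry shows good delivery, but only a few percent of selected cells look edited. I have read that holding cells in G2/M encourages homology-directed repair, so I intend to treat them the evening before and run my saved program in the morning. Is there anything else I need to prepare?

Best answer: Turn that saved program down. A night in nocodazole leaves fibroblasts far more vulnerable to electroporation. Where 300 V suits untreated cells, expect it to kill most arrested ones, while 250 V can spare around four fifths. Microtubule loss and mitotic stress are possible explanations, though neither is established.

1. Add 0.7 µg/ml nocodazole 15 hours before harvest. Longer exposure costs viability, and shorter exposure can leave fewer cells after selection.
2. Resuspend about two million cells in 250 µl Opti-MEM with 20 µg plasmid, ethanol-washed and at about 2 µg/µl.
3. Begin with two 10 ms square pulses, 10 seconds apart, at 250 V across 4 mm. That is 625 V/cm.
4. Try arrested cells at about 75%, 85% and 100% of your normal voltage. Next-day survival is live pulsed cells divided by live cells in an unpulsed sample seeded and treated identically. Pick whichever setting leaves the most live transfected cells.

You may do better without the overnight step, as its knock-in benefit is small. Take untreated cells and include 7 µl of 2.5 mg/ml nocodazole in the 250 µl cuvette mixture. This gives 70 µg/ml, intentionally 100 times the culture dose, and about 3% DMSO. Don't expect much at 40 µg/ml or below. Use your normal program, plate into drug-free medium, and replace it after 15–18 hours. Apparent knock-in can increase roughly fourfold.

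Either way, score at about ten days, then amplify and sequence both junctions. Cells can be antibiotic-resistant without a targeted insertion.

This advice rests on a single fibroblast reporter line, read mainly by fluorescence loss, which deletions can mimic. It is untested for endogenous loci, other cell types and Cas9 ribonucleoproteins, and other groups have had mixed results. Check it against a matched DMSO cuvette before using your whole batch.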